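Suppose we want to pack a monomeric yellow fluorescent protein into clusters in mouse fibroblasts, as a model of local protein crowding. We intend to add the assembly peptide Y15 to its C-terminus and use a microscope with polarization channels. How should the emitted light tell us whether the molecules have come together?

Polarized excitation selects aligned fluorophores. Energy transfer between neighbors scrambles that alignment, lowering anisotropy, r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), calculated from background-subtracted parallel and perpendicular intensities with detector correction G. Assuming tagging changes nothing else that depolarizes emission, r below the untagged value means clustering.

Transfer needs only proximity, whereas visible puncta depend on cargo oligomerization. Clustered monomers can therefore look diffuse, needing a tagged tetrameric scaffold to enter granules.

Separately, superfolder GFP ending in Y15 assembles weakly in HEK293 cells. Move your tag to the N-terminus, and check assembly in fibroblasts using r alongside images.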